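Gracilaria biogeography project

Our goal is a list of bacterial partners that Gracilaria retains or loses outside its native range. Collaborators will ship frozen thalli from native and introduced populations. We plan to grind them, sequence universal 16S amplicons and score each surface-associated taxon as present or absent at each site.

1. Compare triplicate washes and homogenates first, because chloroplast reads can hide rare partners. Washing yields less DNA but lowers their share in frozen Palmaria stenogona, though not clearly in Ulva lactuca.
2. Release bacteria by shaking 1.5–5 g in PBS with 1% BFR Peroxyvir (25 °C, 180 rpm, two hours).
3. Spin out debris (300 × g, 15 minutes), then harvest suspended cells (10,000 × g, 10 minutes, 4 °C).
4. Extract both sets with GeneJET Genomic, sequencing a blank to expose reagent contaminants.
5. If host share drops and bacterial depth suffices, wash samples from both ranges.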